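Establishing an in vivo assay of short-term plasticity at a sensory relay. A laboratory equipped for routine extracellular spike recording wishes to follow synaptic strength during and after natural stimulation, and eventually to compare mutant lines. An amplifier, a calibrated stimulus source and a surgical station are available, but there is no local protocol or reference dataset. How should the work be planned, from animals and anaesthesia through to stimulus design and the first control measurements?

A good choice is the mouse calyx of Held in the medial nucleus of the trapezoid body (MNTB). Each principal cell receives one giant input, so a juxtacellular pipette resolves the presynaptic spike, the extracellular EPSP and the postsynaptic spike.

With ethical approval in place, allow about ten wild-type mice of both sexes, aged four to six weeks, on the background of the intended mutants, preferably C57BL/6J. This age largely precedes that strain's hearing loss. Cells in 129S2 × C57BL/6J hybrids tend to fire faster at rest and depress little during sound, probably because their synapses are already depressed. For other backgrounds, check spontaneous rates and depression before breeding a cohort. Ketamine-xylazine (about 100/10 mg/kg intraperitoneally, supplemented according to reflexes) is a sensible default. Isoflurane is easier to keep steady in long sessions but can raise auditory thresholds. Maintain 37°C, tracheotomise and approach ventrally, marking early sites with dye.

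Calibrate sound at the ear tube and check click-evoked brainstem responses before and after surgery. Use 5 to 7 MΩ pipettes, search with contralateral noise and sample at 50 kHz or more. Open the filters to roughly 1 Hz to 10 kHz, because routine spike filtering distorts the EPSP.

For each cell, record a minute of spontaneous activity, then twenty 400 ms noise bursts per level from 20 to 80 dB SPL, at least three seconds apart. Follow recovery using spontaneous events or brief probes at delays from 20 ms to several seconds, lengthening the gap if recovery is incomplete. Measure the EPSP's rising slope, which is less contaminated by the spike than its peak.

The first controls should show that the baseline is stable, that the EPSP recovers, and that it does not simply scale with the whole waveform, which would suggest a changing seal. A few whole-cell recordings, perhaps through a collaborator, can validate the extracellular measure. Modest depression is normal at mature synapses in vivo. Plot it against spontaneous rate, expecting the most in cells below about 20 Hz.

Compare mutants with littermates, blind and at matched spontaneous and evoked firing rates, since poor hearing or faster resting firing can mimic reduced depression. Analyse the quiet cells separately, as pooling can dilute a difference. Set group sizes from the pilot's between-animal variance and yield of quiet cells. For substantially deaf lines, stimulate the afferents electrically at the midline instead.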